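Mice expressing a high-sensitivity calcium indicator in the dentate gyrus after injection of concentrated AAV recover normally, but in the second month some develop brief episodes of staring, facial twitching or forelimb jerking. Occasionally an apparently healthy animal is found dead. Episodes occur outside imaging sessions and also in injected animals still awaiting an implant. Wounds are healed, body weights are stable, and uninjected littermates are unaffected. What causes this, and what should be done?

These are most likely seizures caused by overexpression of the indicator in the dentate gyrus. Granule cells gate excitation entering the hippocampus, and slow indicators such as GCaMP6s and jGCaMP8s can make them hyperexcitable, possibly by buffering calcium. Seizures tend to peak six to eight weeks after injection. Episodes before implantation exclude the window and laser as necessary causes, and the deaths are probably unwitnessed severe seizures.

Pause injections with this preparation and involve the veterinarian now. Agree on monitoring and humane endpoints, including prolonged or clustered seizures, and report the deaths. Continuous home-cage video is the quickest check, while hippocampal EEG confirms the diagnosis and detects silent seizures. Examine brains for indicator-filled nuclei, hilar neuron loss, gliosis and granule cell dispersion, and request necropsy after any further death.

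For the next cohort, switch to GCaMP6f, which misses more small events but appears much safer. Pilot roughly 5-, 10- and 20-fold dilutions, adding 50-fold if you need a slow indicator, aiming near 1e12 vg/mL or below, with 100 to 200 nL on one side. Choose the lowest usable dose. Finishing early is no guarantee, since an implant may bring seizures forward, so follow implanted pilots for the experiment's full duration with 24 to 48 hours of video EEG weekly. A dose-matched fluorescent protein control separates indicator effects from AAV toxicity.

If seizures persist, try a weaker or inducible promoter or a transgenic line, screening each for epileptiform activity. Flag existing data from all mice given this dose and analyze affected animals separately. Normal behavior does not exclude abnormal activity, and seizures can subside before a final check.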